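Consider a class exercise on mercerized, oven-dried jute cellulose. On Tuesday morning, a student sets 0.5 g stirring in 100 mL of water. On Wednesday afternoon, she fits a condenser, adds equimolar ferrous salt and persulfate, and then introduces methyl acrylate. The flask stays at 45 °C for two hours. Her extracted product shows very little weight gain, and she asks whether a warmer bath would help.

Raising the temperature is the right next step. Dried, mercerized cellulose can graft poorly when it is reacted before it has reswollen, but this sample had already spent more than a day in water. The cool bath is the likely cause, since this system can be almost inactive at 45 °C.

Repeat the same preparation in a fume hood, holding the reaction at 55–65 °C for two hours. Wash, extract with acetone and dry to constant weight. Divide the gain by the initial dry weight and multiply by 100 to obtain percent grafting.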